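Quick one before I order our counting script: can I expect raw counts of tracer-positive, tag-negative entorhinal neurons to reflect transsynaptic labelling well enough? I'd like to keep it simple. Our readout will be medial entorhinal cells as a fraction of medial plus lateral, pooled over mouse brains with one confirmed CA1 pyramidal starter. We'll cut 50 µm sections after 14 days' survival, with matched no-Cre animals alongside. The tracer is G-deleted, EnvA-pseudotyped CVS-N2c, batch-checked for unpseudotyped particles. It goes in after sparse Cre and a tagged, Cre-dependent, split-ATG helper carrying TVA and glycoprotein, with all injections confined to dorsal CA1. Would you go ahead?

One starter per brain will label rather few entorhinal neurons, so even a small background could matter. The usual reading of tracer-positive, tag-negative cells as inputs depends on rabies entering only through recognisable starters, and tolerates stray infection best when many starters swamp it. Without that cushion, I need to ask how an entorhinal cell could be labelled directly, given that its axon runs through the injected region.

Unpseudotyped particles could enter those terminals, but the batch has been checked for them. Traces of TVA made without Cre could admit EnvA virus while the tag stayed invisible. The split-ATG design addresses exactly that, since the unrecombined construct lacks a properly placed start codon, and the matched no-Cre animals will reveal residual background from either route. Cre and helper might both travel retrogradely, but an entorhinal neuron would need to receive both despite the sparse Cre, and should then express the tag and be excluded. With injections confined to dorsal CA1, I see little room for hidden entorhinal starters. Onward spread from true inputs requires glycoprotein, which they lack, so fourteen days does not turn this into multistep tracing.

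Then there is the counting itself. Raw profile counts overestimate cell numbers because somata cut at a section boundary can appear twice. In 50 µm sections that inflation is real, but medial and lateral entorhinal neurons are broadly similar in size, so most of it cancels in your fraction. Even diameters of 15 and 20 µm would move a true 50% by only about two percentage points. Incomplete transsynaptic labelling likewise cancels to the extent that it is similar for both pathways. The pooled value describes labelled inputs to the starters you sampled, whose positions along CA1 will influence the balance, and a more elaborate script would not change that.

Yes, I would go ahead and order the simple counting script. The design already covers the plausible routes to false labelling, and raw counts should serve well enough for the medial fraction you intend to report.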